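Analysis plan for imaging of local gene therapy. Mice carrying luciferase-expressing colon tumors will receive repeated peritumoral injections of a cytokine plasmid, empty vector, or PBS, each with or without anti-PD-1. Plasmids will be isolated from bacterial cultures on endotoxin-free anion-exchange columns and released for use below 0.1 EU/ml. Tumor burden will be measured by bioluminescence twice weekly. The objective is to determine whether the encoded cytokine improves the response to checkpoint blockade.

The primary analysis will use only plasmid further purified by three rounds of Triton X-114 phase separation, applied identically to both constructs. The release criterion alone is insufficient, since an undetected bacterial immunostimulant could suppress growth or act as an adjuvant to the antibody. Imaging would register that effect just as calipers would.

Because the supporting evidence is sparse and no contaminant has been identified, a preliminary experiment will estimate this background. It will compare PBS with column-only and extracted portions of one empty-vector batch, matched for dose and supercoiled fraction. We will model log photon flux against time, group, and their interaction, with random effects for each mouse.

A reduced growth slope that returns toward the PBS slope after extraction will be attributed to probable contamination, as the sequence is unchanged. CpG recognition and other DNA sensing will be investigated only for activity that remains. Neither survival nor repeat endotoxin testing will replace this check.

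The main contrast will be extracted cytokine plasmid versus extracted empty vector among mice receiving anti-PD-1.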